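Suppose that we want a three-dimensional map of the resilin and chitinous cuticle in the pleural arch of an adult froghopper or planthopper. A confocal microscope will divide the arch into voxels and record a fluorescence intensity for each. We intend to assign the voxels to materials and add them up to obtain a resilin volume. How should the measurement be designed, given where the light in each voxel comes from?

A detector adds together all the light that reaches it. With 405 nm excitation, the blue intensity of a voxel is approximately

B = aR + bC,

where R and C are the amounts of resilin and chitinous cuticle, and a and b are their brightnesses at those settings. Reading B as resilin requires bC to be negligible. In these arches it is not, because the cuticle fluoresces strongly blue. One reading therefore cannot determine two unknown amounts.

We need a second reading dominated by resilin. Acridine Orange supplies it, although the reason for its preference is unresolved. The dye channel is approximately

G = dR + g,

where d is the brightness of stained resilin and g is background, including light from cuticle. The procedure follows from preserving R, making d large and measuring g.

1. To preserve the resilin, remove muscle with hyaluronidase/trypsin (0.5 mg/ml, five hours, 37°C), avoiding collagenase and proteinase K, which digest it.
2. To locate it independently, photograph the unstained arch in wide-field ultraviolet, exciting at 352–402 nm and viewing at 414–477 nm.
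3. To make d large, leave the arch overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. Add no Calcofluor White.
4. To see into its depth, dehydrate it in ethanol and mount it in methyl salicylate.
5. Record G at 488 nm over 520–580 nm, adjusting the offset to suppress cuticle signal. Record B at 405 nm over 410–465 nm.
6. To estimate g, scan an unstained arch with the same mountant and settings.
7. Accept the region where G clearly exceeds g once its outline matches the ultraviolet photograph.

If that region holds N voxels with spacings x, y and z, its volume is V = N × x × y × z. Report V as the resilin volume, and classify blue voxels outside the region as cuticle.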